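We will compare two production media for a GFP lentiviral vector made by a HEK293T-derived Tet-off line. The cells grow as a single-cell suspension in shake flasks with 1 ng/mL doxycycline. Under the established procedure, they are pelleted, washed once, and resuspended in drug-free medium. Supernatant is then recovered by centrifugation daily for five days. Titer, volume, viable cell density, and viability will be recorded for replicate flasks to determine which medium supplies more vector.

Induction will follow the established procedure, including its wash. Washing is a concern when weakly adherent producers must remain on a surface through a week of harvests, since disturbing the layer probably shortens the run. These cells grow in suspension and are already pelleted every day. They have no layer to loosen, so that concern gives no reason to alter the protocol.

Each starting culture will be washed as one batch and then split between the two media at equal viable density and volume. Centrifuge settings and collection times will be identical, and viability will be checked after resuspension.

For each flask, total output will be the sum of infectious titer × collected volume across all five days, divided by working volume. We will calculate the log ratio of outputs between media within each independent starting culture, then report the geometric mean ratio and its 95% confidence interval. Daily samples from one flask will not count as separate replicates. Growth and viability curves will be secondary outcomes, and the choice of medium will rest on total output.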